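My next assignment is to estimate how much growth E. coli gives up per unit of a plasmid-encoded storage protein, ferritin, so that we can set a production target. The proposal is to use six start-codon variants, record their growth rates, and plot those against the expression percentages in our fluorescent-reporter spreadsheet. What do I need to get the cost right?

Above all, I need the real ferritin levels. The spreadsheet describes another gene, and start strengths move even among GFP, RFP and lacZ on E. coli plasmids. With upstream sequences matched, a codon can be silent in one and beat GTG in another. My supposed zero could therefore be making plenty of protein, which would skew the cost. I'll quantify ferritin in three sequenced clones per variant, including ATG, all at one growth phase. Then I'll fit growth rate against those amounts and set the production target from that fit.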